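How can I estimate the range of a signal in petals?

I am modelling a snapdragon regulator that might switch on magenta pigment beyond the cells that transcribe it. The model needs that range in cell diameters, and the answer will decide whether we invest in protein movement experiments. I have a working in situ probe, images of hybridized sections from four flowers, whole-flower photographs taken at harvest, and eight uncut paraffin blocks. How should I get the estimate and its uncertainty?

Best answer: Start with the uncut blocks, and photograph their sections while they are still in wax. Snapdragon magenta and yellow patterns can survive fixation, dehydration and embedding, disappearing only during dewaxing and later processing. You may therefore be able to locate pigment and transcript in the very same cells.

Your range depends on both edges. Borrowing one from a whole-flower photograph means matching a curved surface to a shrunken slice, and that error could create or conceal the effect you are modelling.

1. Cut across the colour boundary, mount and dry the sections, and inspect one unstained under brightfield. If you embed more tissue, leave out eosin, which could mask pigment.
2. Check that colour lies in the expected cell layer, that unpigmented regions are clear, and that neighbouring sections agree.
3. Photograph every section you will hybridize, with fixed exposure and white balance. Take overviews and close-ups containing veins or distinctive cells, and record position and orientation.
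4. Review the pictures before dewaxing, since you cannot retake them.
5. Hybridize as usual, including a sense probe to check that leftover pigment is not read as signal. Photograph the same fields again.
6. Align each pair on anatomy. Aligning on the boundaries would erase the offset you want.
7. Mark the two edges independently and count the epidermal cells between them. Summarize the offset and its spread across flowers.
8. Estimate alignment error from landmarks you did not use for alignment. Smaller offsets are unresolved.

The evidence for retention is qualitative, so compare with fresh tissue before claiming a range of a few cells. If your sections show absent or smeared colour, fall back on fresh photographs with landmarks you can find in sections. Finally, pigment can outlast its transcripts, so examine younger buds before attributing a wider magenta zone to movement.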